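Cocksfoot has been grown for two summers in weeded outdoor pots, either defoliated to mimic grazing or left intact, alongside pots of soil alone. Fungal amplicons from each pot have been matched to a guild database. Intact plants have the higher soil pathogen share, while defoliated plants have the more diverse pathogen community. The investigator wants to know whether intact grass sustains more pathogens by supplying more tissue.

Find the taxon contributing most to the difference, check its host, and repeat the analysis without it. The reason follows from how the total is built.

Each pot's soil receives fungal DNA associated with every plant present, including mosses left by weeding. The database labels pathogens regardless of host. If p(i) is taxon i's fraction of all fungal reads, the guild share is P = Σ p(i), summed over labelled taxa.

Means add, so the difference between treatment means is ΔP = Σ Δp(i). Each taxon therefore contributes c(i) = Δp(i)/ΔP. Calculate this for variants and genera, and test the genera with negative binomial models, controlling the false discovery rate. A contribution near 1 means that one taxon supplies nearly the whole net effect.

Now verify the leaders' identifications and group the terms by published host range:

ΔP = ΔG + ΔB + ΔO.

Here G represents plausible cocksfoot pathogens, B generalists and O specialists on other plants. The tissue hypothesis concerns G and perhaps B, yet ΔO alone can create a difference or cancel one. Hence refit without the dominant taxon and without O, reporting effect sizes before and after.

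Diversity needs the same refits. In H = −Σ q(i) ln q(i), where q(i) = p(i)/P, shrinking one overwhelming taxon evens out the fractions and raises H.

If the effect vanishes, attribute it to the removed taxon, whose relevance depends on whether it attacks cocksfoot. If it persists across grass pathogens, tissue supply merits testing.

Soil-only pots cannot assign taxa to G or O, because omitting grass also alters shade, moisture and companion organisms. Instead, record moss, liverwort and weed cover in all pots, using photographs if necessary, and test whether the taxon tracks moss. Direct evidence for moss as the source is sparse, so finish by examining or sequencing moss and cocksfoot separately.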